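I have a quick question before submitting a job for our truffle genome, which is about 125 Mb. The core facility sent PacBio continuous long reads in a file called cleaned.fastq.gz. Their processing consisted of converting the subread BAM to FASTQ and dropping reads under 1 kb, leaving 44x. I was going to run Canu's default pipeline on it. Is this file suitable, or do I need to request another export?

Requesting another export would delay you for no benefit. Preprocessing becomes a concern when a tool such as CONSENT rewrites the bases and stands in for Canu's correction, which can leave the assembly short and fragmented. Your facility only changed the format and removed reads that Canu discards by default, so these are still raw reads.

Go ahead with `canu -p truffle -d asm genomeSize=125m -pacbio cleaned.fastq.gz`. Afterward, polish as usual and compare both total length and length in contigs over 50 kb with 125 Mb.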